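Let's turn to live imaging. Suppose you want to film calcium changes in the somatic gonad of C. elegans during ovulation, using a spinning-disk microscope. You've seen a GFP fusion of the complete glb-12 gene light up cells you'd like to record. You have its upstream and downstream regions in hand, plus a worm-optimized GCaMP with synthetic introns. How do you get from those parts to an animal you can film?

Most people would sandwich GCaMP between the flanks and inject it with a marker, but that leaves out something the gonad needs. These flanks work there only when glb-12's native introns come along. What about the synthetic introns? They give a general boost, but they don't carry the tissue-specific information.

Here is the part to remember: you can put the missing introns in the needle as separate pieces. Make three short PCR products from genomic DNA, for intron 1, introns 2 and 3, and intron 4. Clean them up and add each at two to six nanograms per microliter. Your linear sensor goes in at fifty, and your myo-2p::mCherry marker at two and a half.

We think the worm stitches everything into one array, putting enhancers within reach of the promoter. That explanation is unconfirmed, and we have no number for the improvement. So look at ten or more animals across several lines, next to the complete-gene fusion and lines without fragments. Then film only those with clear GCaMP in the somatic gonad itself.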